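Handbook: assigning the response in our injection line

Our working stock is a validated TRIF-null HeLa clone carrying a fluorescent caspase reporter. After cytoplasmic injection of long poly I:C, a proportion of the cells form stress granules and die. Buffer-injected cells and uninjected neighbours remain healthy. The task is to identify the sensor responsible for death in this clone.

Injected dsRNA can also kill through endosomal TLR3-type signalling once PKR depletes cFLIP, but this requires TRIF. This clone has none, so the ordinary cytosolic comparison is appropriate.

1. Delete PKR and MAVS separately in this stock, to distinguish translational arrest from RIG-I/MDA5 signalling.
2. Inject these lines beside the starting clone, including buffer controls to measure needle damage.
3. Record apoptosis from 3 to 24 hours, so that delays are visible.
4. Restore any gene whose loss protects. If death returns, credit that cytosolic pathway in this clone.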